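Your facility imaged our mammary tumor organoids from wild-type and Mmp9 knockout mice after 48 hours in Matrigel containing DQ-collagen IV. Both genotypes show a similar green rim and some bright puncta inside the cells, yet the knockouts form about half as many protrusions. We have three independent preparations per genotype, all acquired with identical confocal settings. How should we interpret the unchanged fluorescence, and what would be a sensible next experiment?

The unchanged fluorescence suggests that MMP9 is not needed for most of the DQ-collagen IV cleavage you can see, which is quite compatible with a real protrusion defect. Many proteases cut this substrate. The rim probably reflects MMP14, MMP2 and other pericellular enzymes, while the puncta are usually internalized substrate degraded by lysosomal cathepsins. The reporter is also human collagen, which mouse MMP9 may cut too poorly to register even in wild-type organoids. A 48-hour image shows accumulated product, too, so it could hide a slower rate or a small loss at protrusion tips.

MMP9 might therefore cut matrix without lighting up this reporter, act very locally, or promote protrusions through something else, such as releasing growth factors. These images cannot distinguish those possibilities, or show that the basement membrane has been breached.

I would next do a rescue and inhibitor experiment. Give both genotypes vehicle or 10 to 25 µM GM6001, a broad MMP inhibitor, and add a knockout group receiving activated mouse MMP9, starting around 1 to 10 nM. Remove any APMA first because it is toxic, and confirm activity on gelatin. Test the same doses on DQ-collagen IV in buffer, with human MMP9 as a positive control, to see whether the reporter detects your enzyme. Include 10 µM E-64d in separate wells to test the cathepsin contribution. Image at about 6, 24 and 48 hours, with cell-free gel and substrate-free organoids as background controls. Use a single Matrigel lot, since it carries some gelatinases of its own.

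Score protrusions blind in about 20 size-matched organoids per condition, measure rim and puncta separately, and treat each preparation as one replicate. Check that the rim is not saturated in your existing images, too.

If GM6001 dims the rim in the knockouts, other metalloproteinases are supplying that signal. If added MMP9 restores protrusions without brightening it, the reporter is missing the activity that matters, which could still include cleavage of the organoids' own collagen IV. Should rescue fail, re-express wild-type and catalytically inactive MMP9, since the enzyme may need local delivery or have a noncatalytic role. Before starting, run a gelatin zymogram on wild-type conditioned medium, because much of a tumor's MMP9 comes from stromal and immune cells that are lost in organoid preparation.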